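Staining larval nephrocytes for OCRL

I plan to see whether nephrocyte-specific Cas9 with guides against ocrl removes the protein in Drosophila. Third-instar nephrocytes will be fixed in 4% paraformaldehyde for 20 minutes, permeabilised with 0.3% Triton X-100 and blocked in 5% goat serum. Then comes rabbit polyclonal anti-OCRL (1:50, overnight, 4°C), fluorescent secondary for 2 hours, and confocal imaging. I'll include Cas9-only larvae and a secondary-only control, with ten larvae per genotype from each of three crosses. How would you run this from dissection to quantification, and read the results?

I'm borrowing a method suited to thin cells and tissues, which assumes antibody access and low background. Nephrocytes are large, vacuolated scavengers, but they lie exposed, Triton opens them, and fixation stops antibody uptake by endocytosis. The secondary-only control will reveal autofluorescence, so those assumptions look reasonable.

Could the polyclonal bind something else? It could, but that binding would have to dominate to hide OCRL loss, and nothing here suggests it does. The knockout comparison itself tests specificity, since unrelated binding should persist.

I'd dissect in cold PBS, keeping pericardial nephrocytes attached to the heart, fix immediately, and stain as planned with thorough washes, processing genotypes together. I'd add DAPI, mount with spacers, and collect stacks at identical, unsaturated settings. Outlining cells independently of OCRL, I'd measure mean cytoplasmic intensity at matched depths, excluding large vacuoles, and subtract secondary-only background. Then I'd average per larva and normalise to Cas9-only within each cross.

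I'd expect markedly weaker staining, and would read that as OCRL depletion, with near-background signal meaning undetectable protein. Scattered bright cells would suggest incomplete editing. A uniform remainder could be persisting protein or nonspecific binding, which staining an ocrl null would distinguish if needed.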